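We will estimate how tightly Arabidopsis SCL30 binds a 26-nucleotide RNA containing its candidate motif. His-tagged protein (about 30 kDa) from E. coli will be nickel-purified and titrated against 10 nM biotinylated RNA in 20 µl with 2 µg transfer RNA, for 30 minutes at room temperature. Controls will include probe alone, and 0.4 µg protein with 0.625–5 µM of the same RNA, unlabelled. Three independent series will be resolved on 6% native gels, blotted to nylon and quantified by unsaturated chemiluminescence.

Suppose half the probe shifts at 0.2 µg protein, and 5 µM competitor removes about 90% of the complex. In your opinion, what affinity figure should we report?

Let's put everything in the same units. At 30 kDa, 0.2 µg of protein is about 6.7 pmol, or 330 nM in 20 µl. Half-shifting 10 nM probe uses only 5 nM protein, so probe depletion is negligible unless nearly all the protein is inactive. At this affinity, binding should also settle well within 30 minutes.

Could we just be watching a basic protein stick to any RNA? Self-competition alone wouldn't tell us, but we also have 2 µg of tRNA against roughly 1.7 ng of probe, a thousandfold excess by mass. The top competitor dose adds only about 0.85 µg. If all RNA bound equally well, raising the total from 2 to 2.85 µg would remove at most about 30% of the complex. We lose 90%, so the protein clearly prefers this RNA to tRNA. Since tRNA is folded, that could partly reflect a preference for single strands, which limits what we say about the motif but leaves the measurement intact.

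Next, could inactive or tRNA-bound protein make our midpoint badly misleading? We can check against the competition. With 670 nM protein and a Kd of 330 nM, about two thirds of the probe should shift. Adding 5 µM competitor should cut that to roughly 12%, removing about 80% of the complex. Seeing 90% is close, and would fit about half the protein being active. If only a few percent were active and binding very tightly, even 0.625 µM competitor would nearly erase the band, which our series will show.

So we should report an apparent Kd of about 0.3 µM, fitted from loss of free probe across the three series. We should state that it is based on total protein, with 0.1 mg/ml tRNA at room temperature. Attributing that affinity to the motif itself would take a motif-mutated competitor.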